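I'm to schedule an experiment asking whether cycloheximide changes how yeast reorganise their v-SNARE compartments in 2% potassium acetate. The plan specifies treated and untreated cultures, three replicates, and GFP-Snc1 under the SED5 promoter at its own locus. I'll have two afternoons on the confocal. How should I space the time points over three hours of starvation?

Any spacing assumes that I can follow the process in the control, and I'd be watching it through one of two functionally overlapping proteins. Such partners needn't stay equally visible after a change of medium. A time course could end up timing the label's disappearance.

This one would. At low expression, GFP-Snc1 becomes diffuse in all but a few percent of acetate-starved cells. Both arms could look blank, and I'd wrongly dismiss the drug. GFP-Snc2, for no known reason, stays bright as the trans-Golgi network reorganises.

Strain building therefore goes first on the calendar. I need one GFP on Snc2's N-terminus, at its own locus with the same promoter, plus Drs2-3×mCherry as an integral membrane landmark, since starvation can release peripheral ones. Once I've confirmed their overlap, I'll image before the shift and at about 30, 90 and 180 minutes, expecting the control's four to six Drs2 puncta to become one to three larger foci.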